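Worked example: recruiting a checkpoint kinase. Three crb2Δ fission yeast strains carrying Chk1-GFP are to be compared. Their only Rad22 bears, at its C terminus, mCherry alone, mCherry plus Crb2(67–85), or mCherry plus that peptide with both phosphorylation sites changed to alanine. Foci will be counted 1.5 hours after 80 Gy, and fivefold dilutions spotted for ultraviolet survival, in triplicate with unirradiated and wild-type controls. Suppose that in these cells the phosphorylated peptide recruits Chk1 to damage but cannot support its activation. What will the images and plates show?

The images will show restored Chk1 recruitment, but the plates will show no rescue. All three strains will form Rad22-mCherry foci after irradiation, and only the strain with the phosphorylatable peptide will have matching Chk1-GFP foci. Unirradiated cells will have few foci. All three strains will be similarly ultraviolet-sensitive, surviving much less well than wild type.

Rad22 carries the peptide to damaged DNA, where its phosphorylation creates a Chk1 docking site that the alanine version lacks. Survival, however, requires active Chk1 to delay mitosis during repair, and none of the three strains provides that.

Could the fusions cause sensitivity by impairing Rad22 itself? Rad22 generally tolerates C-terminal fluorescent tags, and any modest cost of mCherry is shared by all three strains. The two peptide fusions differ at only two residues, so a repair defect is very unlikely to distort their comparison.

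Chk1 foci alongside poor survival thus show that bringing the kinase to damage is insufficient to restore resistance.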